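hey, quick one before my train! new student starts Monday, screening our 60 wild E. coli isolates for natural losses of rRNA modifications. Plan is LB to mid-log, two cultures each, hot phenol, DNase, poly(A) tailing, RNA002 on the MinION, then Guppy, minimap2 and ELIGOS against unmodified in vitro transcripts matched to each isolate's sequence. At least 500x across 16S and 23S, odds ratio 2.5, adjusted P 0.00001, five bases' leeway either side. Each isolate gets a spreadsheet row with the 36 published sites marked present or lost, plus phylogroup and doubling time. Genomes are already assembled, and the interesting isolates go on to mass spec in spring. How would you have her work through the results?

Each spreadsheet entry will come from a basecalling error difference, which is only an indirect trace of a modification. Sequence variation between isolates could mimic that trace, but the matched transcripts largely deal with it. Poly(A) tailing makes rRNA readable, mid-log cultures should contain mostly mature molecules, and 500-fold coverage is ample for strong signals.

Depth cannot rescue a modification that barely disturbs basecalling, however. Pseudouridine often produces clear errors, whereas some methylations, such as m5C, may never reach an odds ratio of 2.5, though results differ between labs on which sites fall short. Those sites would be marked lost even when fully modified, and both cultures would agree.

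The opposite error is more damaging to this screen. The pore senses about five bases at once, and the leeway lets one signal count for several sites. In 16S, 966 and 967 are adjacent, as are 1518 and 1519. In 23S, the clusters include 745 to 747, 1911 to 1917 and 2498 to 2504. Roughly half the 36 sites have a neighbour within five bases. An isolate lacking methylation at 745 could therefore be marked present because pseudouridine 746 remains. Narrowing the window would not fully separate them, and spring mass spectrometry would never correct the error because that isolate would not be selected.

She should keep the sequencing plan and make two changes to the interpretation. First, establish which sites are callable by running a fully modified K-12 strain through the same pipeline. Score only reliably detected, isolated sites as present or candidate loss, report crowded sites as clusters with their signal strengths, and mark the rest as undetermined. Second, search the assembled genomes for disrupted modification enzymes, letting either that evidence or a reproducible signal drop nominate isolates for mass spectrometry. Comparisons with phylogroup and doubling time should use only callable sites. A forced 36-site table would very likely contain both false losses and hidden real ones.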